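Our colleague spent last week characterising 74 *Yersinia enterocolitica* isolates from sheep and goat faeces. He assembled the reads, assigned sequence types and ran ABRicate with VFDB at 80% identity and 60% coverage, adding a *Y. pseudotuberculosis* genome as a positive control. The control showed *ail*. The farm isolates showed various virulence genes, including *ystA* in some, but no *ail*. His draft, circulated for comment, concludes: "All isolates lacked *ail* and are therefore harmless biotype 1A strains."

The conclusion is not supported yet. At these settings, the screen can fail on every *ail*-carrying *Y. enterocolitica* while detecting both the other virulence genes and *Y. pseudotuberculosis ail*. His control would therefore pass whether or not the farm negatives were true. For now, the sentence should read: "No *ail* hits were obtained, but this screen can miss the gene in *Y. enterocolitica*, so carriage is undetermined."

The essential correction is to change the control. He should rerun the same command on a *Y. enterocolitica* genome known to carry *ail*, from biotype 2/3 or 4. Without a hit there, none of his 74 negatives is informative.

He should also read the header of the installed *ail* entry to learn its source species. Divergence from another species' reference probably explains this kind of failure, although that has not been tested directly. Nor is the failure established across database versions and thresholds, and a screen with a same-species reference that passes its controls may suffice.

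To obtain dependable calls, he should annotate the assemblies with Bakta, pull out possible *ail* genes and align them to a *Y. enterocolitica* reference. Product names are not enough, as OmpX and related proteins can be labelled similarly. Known carriers and non-carriers should be processed alongside, with cutoffs chosen to separate them. Merely loosening the thresholds risks false positives.

The calls should then be set beside sequence types, *ystA*, *ystB* and virulence plasmid genes. His *ystA* hits already suggest missed calls, because that gene normally accompanies *ail* in biotypes 2–5. Plasmid genes would add to the suspicion, though the plasmid can disappear during culture. A typical biotype 1A isolate has *ystB* and none of those three.

The revision should present the confirmed count with methods, database version, thresholds and control outcomes. Even true negatives would not justify "harmless biotype 1A", since *ail* alone does not define biotype and the clinical role of 1A remains unsettled.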